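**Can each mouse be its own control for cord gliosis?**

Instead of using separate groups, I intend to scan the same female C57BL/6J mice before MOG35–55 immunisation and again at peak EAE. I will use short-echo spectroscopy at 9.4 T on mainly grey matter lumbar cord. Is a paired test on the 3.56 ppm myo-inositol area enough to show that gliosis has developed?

**Best answer:** No, because pairing cannot tell you which molecule changed. That area includes substantial glycine, whose fitted level rises by around a third at peak EAE. Myo-inositol might go up as well, but usually cannot be fitted reliably by then. Fit both visits with both metabolites, repeat without glycine, and check the residuals and the correlation between estimates. If glycine improves the fit and is reliable and separable at both visits, call the increase probably glycine. Otherwise, or with areas alone, report glycine plus myo-inositol. For gliosis, stain the cords.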